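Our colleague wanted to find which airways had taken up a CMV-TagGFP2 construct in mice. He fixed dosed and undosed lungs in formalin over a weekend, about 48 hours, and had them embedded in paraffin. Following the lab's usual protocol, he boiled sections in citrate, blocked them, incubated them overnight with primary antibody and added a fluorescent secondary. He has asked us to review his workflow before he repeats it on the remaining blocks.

The telling detail is the strong promoter driving TagGFP2. Lung cells loaded with this protein, or with mScarlet, can remain visible by widefield microscopy after such fixation and embedding. He never looked before boiling, which may have destroyed that signal. His staining is valid, but he may be spending two days on an hour's question.

On fresh sections, he should briefly melt the wax near 60°C and clear it in two 3-minute xylene baths. After 3 minutes each in 95% ethanol, 75% ethanol and water, he should mount directly in aqueous antifade with DAPI and image promptly through FITC filters. Using one exposure just below saturation, he should seek cell-shaped signal well above undosed airways, discounting objects that are also red.

High expression is no guarantee, since laboratories disagree about survival across reporters and tissues. He should therefore begin beside a section that stains positive and compare the patterns. For the remaining blocks, he should hold adjacent sections for antibodies in case signal is weak, missing or needs confirming.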